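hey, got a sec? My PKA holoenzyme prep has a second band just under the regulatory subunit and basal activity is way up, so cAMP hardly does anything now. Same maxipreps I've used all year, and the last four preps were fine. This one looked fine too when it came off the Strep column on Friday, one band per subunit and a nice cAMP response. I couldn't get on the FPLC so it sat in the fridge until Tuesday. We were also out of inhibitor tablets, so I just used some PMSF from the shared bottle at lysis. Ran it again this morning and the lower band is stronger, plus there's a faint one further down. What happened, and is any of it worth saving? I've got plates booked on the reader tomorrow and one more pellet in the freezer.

It sounds like a trace protease clipped your regulatory subunit in the fridge. Its exposed hinge contains the inhibitory segment, so cuts there release active catalytic subunit, raising basal activity and flattening the cAMP response. PMSF misses many proteases and lasts only about an hour in buffer, and you hadn't done the FPLC cleanup. Microbial growth could contribute, especially if the tube is cloudy, but Friday's result clears your DNA.

I wouldn't use this batch for cAMP measurements, since it's still degrading and clipped complexes can coelute with intact ones. If the catalytic band is intact, add inhibitors and freeze it as a kinase control or for recovering that subunit.

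Use the last pellet today only if you can get inhibitors and finish in one go:

- Borrow tablets, or use fresh 1 mM PMSF or 0.5 mM AEBSF, plus 10 µM leupeptin, 10 µM E-64 and 1 µM pepstatin. Add 1 mM EDTA at lysis if your resin tolerates it.
- Keep everything at 4 °C, wash the Strep column thoroughly, and add inhibitors to the eluate too.
- Run size exclusion straight away in fresh, filtered buffer. If the FPLC is busy, desalt and freeze, since Friday's Strep eluate already worked well.
- Snap freeze single-use aliquots in 10% glycerol and store at −80 °C.

Before filling plates tomorrow, thaw one aliquot, run a gel and test a few wells with and without 10 µM cAMP. You want single bands and your usual fold activation. Include PKI if you have it, which should abolish the basal signal from free catalytic subunit. To confirm the clipping, blot the old prep for the regulatory subunit, though a terminal tag may be missing from the fragments.

If you can't manage that today, use frozen aliquots from an earlier good prep or move the booking. Either way, start another transfection now so that pellet isn't your last.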